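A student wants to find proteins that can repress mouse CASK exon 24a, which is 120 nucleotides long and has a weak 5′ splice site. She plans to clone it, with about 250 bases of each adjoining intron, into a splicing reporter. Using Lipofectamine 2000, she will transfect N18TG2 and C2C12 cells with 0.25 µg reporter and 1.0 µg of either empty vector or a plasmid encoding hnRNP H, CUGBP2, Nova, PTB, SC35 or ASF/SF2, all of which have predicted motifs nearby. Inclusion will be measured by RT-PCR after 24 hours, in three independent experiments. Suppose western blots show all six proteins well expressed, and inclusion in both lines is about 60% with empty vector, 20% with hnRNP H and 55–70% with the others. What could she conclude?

A fall from 60% to 20% is large, so I first wonder whether something other than splicing could shift the product ratio. The exon is 120 nucleotides long and preserves the reading frame, so selective decay of the included transcript is unlikely unless it carries a stop codon. PCR can favour the shorter, skipped product, but that bias applies to every sample. Turning odds of 1.5 into 0.25 would require a sixfold change in bias for hnRNP H alone, which is implausible under matched conditions.

Next I ask whether flooding cells with any RNA-binding protein would suppress an exon with a weak 5′ splice site. The other five proteins answer that well, since they are expressed yet leave inclusion near baseline. Starting at 60% also leaves room to see movement in either direction.

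Could hnRNP H act indirectly, by altering another splicing factor? That is possible within 24 hours, and a predicted motif does not demonstrate binding. It limits the mechanistic claim, but she asked which proteins can repress the exon, and either route qualifies.

I would conclude that overexpressed hnRNP H represses exon 24a inclusion in this reporter in both N18TG2 and C2C12 cells, and that the cloned region is sufficient to respond in this setting. The other five show no appreciable repression under these conditions, although they might matter in other contexts. To establish direct, physiological regulation, she could mutate the predicted G-rich motifs, test binding, and knock down hnRNP H while measuring endogenous CASK splicing.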